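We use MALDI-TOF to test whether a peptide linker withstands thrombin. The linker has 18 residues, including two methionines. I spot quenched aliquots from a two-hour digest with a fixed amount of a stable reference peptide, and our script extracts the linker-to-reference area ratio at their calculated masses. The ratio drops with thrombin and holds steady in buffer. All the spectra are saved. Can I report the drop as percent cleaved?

That figure would label as cleaved any linker that had merely picked up oxygen. Methionine oxidation moves full-length peptide out of your script's window, and over two hours it can affect close to half the material.

Reopen the spectra and extract the singly charged isotope clusters at the parent mass, +16 and +32. For each spot, calculate R = (parent area + both oxidized areas) / reference area. Percent uncleaved is 100 × R(t)/R(0). Report the oxidized share separately, remembering that some can form on the MALDI plate.

The steady buffer sample does not settle the matter, since the enzyme preparation might promote oxidation. Evidence for that is limited, but comparing the +16 signals in your two series will show whether it applies.

Adding areas assumes similar signal per mole. If the sum drifts as oxidation grows, measure relative responses with deliberately oxidized linker and divide each area by its response. Claim cleavage when the sum falls and fragments grow. A level sum without fragments supports resistance, provided your thrombin cuts a known substrate in parallel.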